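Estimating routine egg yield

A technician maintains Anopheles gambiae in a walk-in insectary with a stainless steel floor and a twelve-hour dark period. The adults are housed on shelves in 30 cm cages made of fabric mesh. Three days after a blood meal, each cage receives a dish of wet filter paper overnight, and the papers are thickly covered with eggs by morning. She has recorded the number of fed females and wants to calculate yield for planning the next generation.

Dish counts can mislead when females fly in a large, dark cage with a reflective floor. They often lay on the metal there, and a dim lamp aimed overnight at a dish near their shelter helps direct laying to the right place. These females, however, are confined to 30 cm fabric cages. They cannot reach the steel, and the dish is always close by. Ordinary collection in darkness is appropriate, and no lamp is needed.

The technician should remove each dish in the morning, keep the paper moist and count its eggs. Yield is the egg count divided by the number of blood-fed females in that cage. Calculating it separately for each cage shows how much it varies across the colony.

She should then set aside about 200 eggs and score hatching after three days. A well-established colony can achieve about 85–90%. Dividing the number of larvae required by her measured hatch fraction gives the number of eggs to set up, and dividing that by the yield gives the number of fed females needed.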